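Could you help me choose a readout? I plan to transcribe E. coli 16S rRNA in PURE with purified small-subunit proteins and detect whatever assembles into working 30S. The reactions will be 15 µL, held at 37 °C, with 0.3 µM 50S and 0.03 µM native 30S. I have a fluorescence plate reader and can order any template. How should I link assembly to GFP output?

You will be looking for a new activity in a tube that already contains something doing the same job. Any readout the old machinery can reach will count both, and if the newcomer is weak, a little crossover can make up much of the total. Subunits built from unmodified parts are less active than native ones, so GFP made by your native 30S could make a failed assembly look successful.

Start with a published orthogonal pair, putting its Shine–Dalgarno (SD) sequence on the reporter and its anti-SD in your 16S, but test it in your own PURE first. Labs get mixed results, with leak ranging from undetectable to about 10% of normal expression. Give native ribosomes the candidate reporter and a normal-SD reporter in separate wells, alongside a blank with no 16S in any form. Candidate output divided by normal output is your leak.

If it leaks, one option is to use the complement of the standard strong SD and the complement of the native anti-SD, checking antiparallel pairing and preserving the spacing to the start codon. This can bring leak down to background, about 2%. Those subunits will read other messages too, which is acceptable, since you need only that native ribosomes ignore the reporter. Retest the new pair, and confirm that the complete mixture gives background fluorescence when you omit the 16S template.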